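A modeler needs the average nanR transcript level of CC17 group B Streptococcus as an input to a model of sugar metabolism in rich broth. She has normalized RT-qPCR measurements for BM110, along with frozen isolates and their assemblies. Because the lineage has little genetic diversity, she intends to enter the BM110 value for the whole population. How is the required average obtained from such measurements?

A population mean weights each subgroup by its frequency. Here a fraction p, about 0.91, carries the restriction-modification system SagCOH1II, whose methylation increases nanR transcription F-fold. The remainder express it at the deletion-mutant level B. Hence the mean is M = B × (1 − p + pF).

BM110 lacks this barrier to transformation, which explains its convenience and means that it measures only B. Entering its value understates M by a factor of 0.09 + 0.91F, however precisely it was measured.

To obtain p locally, score the assemblies for intact system genes, verify the motif upstream of nanR, and confirm that carrier DNA withstands an enzyme blocked by the methylation. To obtain F, choose dilutions by titrating a carrier and BM110, then assay independent isolates beside both controls. With ΔCq defined as target minus housekeeping Cq, full efficiency gives F = 2^(noncarrier ΔCq − carrier ΔCq). Average F across carriers.

Support for a common B among natural noncarriers is limited, so verify that they match BM110. Other transcripts should not inherit this correction.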